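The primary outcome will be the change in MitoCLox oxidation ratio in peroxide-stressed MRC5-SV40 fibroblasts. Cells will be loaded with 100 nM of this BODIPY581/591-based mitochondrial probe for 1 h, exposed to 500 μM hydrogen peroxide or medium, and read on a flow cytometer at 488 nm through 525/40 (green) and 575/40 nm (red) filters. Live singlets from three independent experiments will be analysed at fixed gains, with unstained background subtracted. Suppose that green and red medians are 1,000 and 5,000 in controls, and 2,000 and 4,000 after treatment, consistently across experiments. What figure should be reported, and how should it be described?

Oxidation of the BODIPY581/591 group shifts its emission from red to green, so the oxidation ratio will be calculated as background-subtracted green divided by red. Taking the ratio largely cancels differences in probe loading and cell size. For the supposed medians, it is 1,000/5,000, or 0.20, in controls and 2,000/4,000, or 0.50, after peroxide.

The two channels move in opposite directions, with green doubling and red falling by 20%. This is what conversion of the probe should produce, whereas a simple gain or loss of dye would move both the same way. The percentage changes need not match, because the two forms start at different abundances and are detected with different efficiencies.

The optics are an imperfect match for the reduced dye, which is excited inefficiently at 488 nm and emits maximally near the edge of the red filter. Some emission from the oxidised form will also enter that channel. This would matter if the red signal were lost in background or the response were compressed until it could not be seen. Here the red signal is substantial and the shift is clear and reproducible. Both groups share the same optics and gains, so a constant difference in channel efficiency cancels in the fold change, and spillover would tend to understate the rise. The settings are adequate for this comparison.

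Ratios will be calculated for each experiment and compared as paired log ratios, with the three experiments as replicates. They are a relative index and will not be converted to a percentage of lipid oxidised.

The figure to report is a 2.5-fold increase in the MitoCLox green/red ratio, from 0.20 to 0.50, with its variation across experiments. It will be described as increased mitochondrial lipid peroxidation, as reported by MitoCLox, in live fibroblasts exposed to 500 μM hydrogen peroxide.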